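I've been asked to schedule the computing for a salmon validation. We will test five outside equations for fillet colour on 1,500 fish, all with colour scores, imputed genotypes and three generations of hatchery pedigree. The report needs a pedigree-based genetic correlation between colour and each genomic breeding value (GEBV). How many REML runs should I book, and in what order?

Five would do if I declared every GEBV free of residual variation. But then I'd be telling the model something I haven't measured, and a model can only respond to a wrong instruction by distorting its other estimates. I'm reminded of work on remembered dot positions: prescribe too few points toward which memories drift, and the fit merges distinct regions and puts the points in the wrong places.

My prescription would be the zero, and the misplaced estimate would be accuracy. Counting noise as inheritance should lower it, while leaving out a positive residual covariance should raise it. I could deliver five biased figures without knowing which way they lean.

In cattle with imputed genotypes and recorded pedigrees, GEBV heritability can come out near 0.4 instead of the theoretical one, probably from errors in those inputs. Whether our salmon behave that way needs testing.

I'll book fifteen runs, plus one for colour alone. Five single-trait GEBV fits come first, followed by time to check parentage, sample identity and imputation if heritabilities are clearly below one. Five joint fits will then estimate both residual variances and, as each fish has both records, their covariance. Five constrained fits go last, serving only as sensitivity checks unless the GEBV residual has converged to zero.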